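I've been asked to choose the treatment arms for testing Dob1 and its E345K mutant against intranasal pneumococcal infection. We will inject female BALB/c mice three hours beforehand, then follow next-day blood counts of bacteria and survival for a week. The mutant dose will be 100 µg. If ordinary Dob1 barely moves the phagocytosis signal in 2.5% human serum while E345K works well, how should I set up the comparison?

I can't treat Dob1 as a blank. Despite its weak showing in dilute human serum, it drives uptake in mouse serum and protects these mice, though why it protects is unsettled. E345K can win at equal doses while about three times as much Dob1 does about as well. I'll keep the human screen, then check both in our mice's serum at 2.5% and higher with human neutrophils, enlarging the groups if the gap narrows. Either way, my arms will be buffer, 100 µg E345K, 100 µg Dob1 and 300 µg Dob1.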